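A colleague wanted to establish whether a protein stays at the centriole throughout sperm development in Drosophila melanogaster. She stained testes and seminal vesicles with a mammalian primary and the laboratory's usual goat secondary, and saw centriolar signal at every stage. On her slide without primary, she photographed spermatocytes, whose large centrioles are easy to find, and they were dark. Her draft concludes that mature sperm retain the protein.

The claim concerns mature sperm, but the control images come from a different stage. Most conventional goat and donkey secondaries stain the base of the mature sperm nucleus on their own, while earlier centrioles can stay unstained. Her pictures could therefore look just the same if the protein were lost during maturation.

She should first return to the control slide and photograph mature sperm at the experimental exposure. She should then repeat the experiment with a chicken IgY or alpaca VHH secondary, choosing a dilution at which mature sperm without primary show an empty nuclear base under identical conditions. These reagent types have looked clean, although too few have been tried to guarantee any given product.

Borrowing another goat or donkey conjugate is unlikely to help. Adding a centriole marker cannot decide the matter, because the unwanted staining partly coincides with it.

Her primary also needs a matched nonimmune IgG control. The retention claim can stand once the signal passes these checks and is either absent from target-deficient sperm or reproduced by a fluorescent fusion.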